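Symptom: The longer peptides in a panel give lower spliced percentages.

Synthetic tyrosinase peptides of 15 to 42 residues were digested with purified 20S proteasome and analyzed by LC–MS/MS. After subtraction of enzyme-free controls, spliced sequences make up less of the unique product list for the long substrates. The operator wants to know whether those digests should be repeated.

Comparing one pooled percentage per substrate is customary, but it mixes unlike products. Those retaining a substrate end are about half spliced, against roughly 13% of internal ones. Longer substrates add only interior, so expect a decline.

Before repeating anything, separate products containing the first or last substrate residue, in either partner, from the rest. Compare spliced fractions within each class, where they should be steadier.

Digested synthesis impurities can also mimic splicing and escape your controls. Exclude junctions found in faulty precursors in undigested stock, and confirm key products with independently synthesized substrate.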